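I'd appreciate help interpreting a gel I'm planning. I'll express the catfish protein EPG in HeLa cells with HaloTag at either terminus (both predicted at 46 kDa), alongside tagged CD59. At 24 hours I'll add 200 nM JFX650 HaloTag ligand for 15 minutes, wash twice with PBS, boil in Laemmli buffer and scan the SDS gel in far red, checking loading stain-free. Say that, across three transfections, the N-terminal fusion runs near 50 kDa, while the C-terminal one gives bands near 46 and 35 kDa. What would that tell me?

The scan detects dye covalently attached to HaloTag, a linkage that survives boiling in SDS. Each band therefore represents a polypeptide containing a tag that was folded during labelling, and untagged fragments are invisible. HaloTag alone is about 33 kDa.

Labelling of native HeLa proteins is an unlikely explanation. The chloroalkane ligand reacts very poorly with them at 200 nM for 15 minutes, and any such bands would appear across all constructs. An untransfected, labelled lane would confirm this.

Without processing, both fusions should run together near 46 kDa. The 35 kDa band instead fits HaloTag carrying roughly 2 kDa of EPG's C-terminus. Incidental cleavage near the linker, or internal translation initiation, could give a similar band, so its size alone cannot identify the mechanism. However, GPI anchoring removes just such a short C-terminal peptide, and would leave an N-terminal tag on the mature protein, where the anchor and any glycans could raise the apparent mass.

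The likeliest reading is that EPG is processed near its C-terminus, with the 46 kDa band representing uncleaved fusion, the 35 kDa band the released tag and tail, and the 50 kDa band modified EPG. A matching pattern from CD59 would support GPI anchoring without proving it. Release of the N-terminal fusion from intact cells by PI-PLC would test the anchor directly, and PNGase F would test for N-glycans. The C-terminal tag should not be trusted to report where mature EPG resides.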